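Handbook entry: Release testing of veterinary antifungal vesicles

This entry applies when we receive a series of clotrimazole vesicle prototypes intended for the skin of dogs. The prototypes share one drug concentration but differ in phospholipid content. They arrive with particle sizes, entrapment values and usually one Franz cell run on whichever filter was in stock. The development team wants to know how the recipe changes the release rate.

1. Assign every prototype, above all the richest in lipid, to at least two filter materials of equal pore size, with about six cells per pairing. Filters that agree on free clotrimazole can disagree on vesicles.
2. Include a drug solution matched in solvent and strength. Never approve a filter because this control far outruns the prototypes, since vesicles clinging to the filter could produce that contrast.
3. Soak filters in receptor medium, because dry pores obstruct transfer. Aqueous media may fail to wet hydrophobic PTFE.
4. Sample over eight hours and regress the linear part of cumulative release per area on root time. The slope gives the rate, and squaring the horizontal intercept gives the lag.
5. Sonicate each cut-up filter in ethanol for 15 minutes and assay the extract, because receptor samples cannot show what stayed in the filter.
6. Compare filters prototype by prototype. Reversed rankings or shifting rate ratios beyond replicate scatter reveal interference. Prefer consistently short lags and low retention.
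7. Test the receptor for lipid, because escaping vesicles could inflate a rate.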